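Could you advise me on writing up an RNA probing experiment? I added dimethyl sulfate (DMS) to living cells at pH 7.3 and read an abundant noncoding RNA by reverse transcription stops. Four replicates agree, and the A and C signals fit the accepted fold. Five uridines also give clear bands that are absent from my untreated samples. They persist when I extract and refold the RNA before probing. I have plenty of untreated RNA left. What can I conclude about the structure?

The natural first step is to argue that bands surviving refolding reveal an unusual intrinsic fold. But extracted RNA keeps its modifications, and your five uridines could be pseudouridines, which seem more susceptible to DMS. That relationship is not well established and results differ among labs, so check it this way.

First, display the five sites separately in your figure and compare them with annotated modifications. Restrain the fold with A and C only.

Next, and most importantly, use your spare RNA for CMCT mapping. React it with this carbodiimide under denaturing conditions, then strip the adducts from ordinary G and U at pH 10.4. Look for remaining reverse transcription stops against a control without CMCT, leaving strong natural stops unscored. Agreement with a DMS band suggests accessible pseudouridine, a CMCT signal alone suggests shielded pseudouridine, and a DMS signal alone leaves local structure in play.

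Finally, probe an unmodified transcript beside identically refolded cellular RNA. Bands unique to the cellular sample support modification. If you submit before testing, write "possible pseudouridines" and give local environment as the alternative.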